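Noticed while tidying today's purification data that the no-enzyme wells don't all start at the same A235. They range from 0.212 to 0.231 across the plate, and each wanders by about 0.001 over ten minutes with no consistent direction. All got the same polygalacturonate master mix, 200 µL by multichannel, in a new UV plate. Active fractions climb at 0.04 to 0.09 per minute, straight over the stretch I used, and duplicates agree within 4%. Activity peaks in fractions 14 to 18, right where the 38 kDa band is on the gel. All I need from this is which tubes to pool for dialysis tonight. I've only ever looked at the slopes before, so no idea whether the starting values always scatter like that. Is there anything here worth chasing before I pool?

No, there's nothing to chase, so go ahead and pool fractions 14 to 18.

A spread of 0.019 in starting A235 is ordinary for a UV plate. Small differences in the plastic, fill volume and meniscus give each well its own offset, which drops out when you take a slope. The 0.001 wander is reader noise: even your slowest active fraction changes forty times as much in one minute as the blanks do in ten. Straight traces, close duplicates and activity that follows the 38 kDa band are all you need for this decision.

Save about 50 µL of the pool and note its total volume before dialysis, so you can work out activity recovery tomorrow.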